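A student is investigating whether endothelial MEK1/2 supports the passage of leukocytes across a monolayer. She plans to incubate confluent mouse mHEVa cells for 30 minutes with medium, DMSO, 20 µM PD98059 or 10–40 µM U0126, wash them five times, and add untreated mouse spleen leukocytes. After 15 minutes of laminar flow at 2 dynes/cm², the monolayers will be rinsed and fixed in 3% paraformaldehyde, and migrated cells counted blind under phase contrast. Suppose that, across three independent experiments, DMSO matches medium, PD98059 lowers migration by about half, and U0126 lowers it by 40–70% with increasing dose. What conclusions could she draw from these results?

The design assigns the drug effect to the endothelium by treating only the monolayer, so the first question is whether inhibitor could still reach the leukocytes. Even if each wash left a tenth of the liquid behind, five washes would reduce 40 µM to about 0.4 nM, far below an active concentration. Some drug will leach from the cells, but a monolayer is a tiny reservoir and the flowing medium dilutes and removes what escapes. Carryover would need to sustain concentrations hundreds of times higher or more to halve leukocyte migration, which is unlikely.

The opposite concern is that both inhibitors are reversible, so endothelial MEK activity could recover after washing. Recovery would weaken the effect rather than create one, and the assay lasts only 15 minutes. It means that the remaining migration cannot be taken as proof of a MEK-independent route.

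Off-target action also deserves consideration. Agreement between two structurally different inhibitors, a graded response to U0126 and an inactive vehicle make an unrelated effect or solvent injury unlikely. Both compounds can inhibit MEK5 at these concentrations, so the assignment is not absolute, but their principal shared target is the most economical explanation.

She could reasonably conclude that endothelial MEK1/2 activity, presumably acting through ERK1/2, supports efficient leukocyte passage across mHEVa monolayers under this flow, with inhibition reducing passage by roughly 40–70%. Migrated-cell counts alone do not show whether the affected step is attachment or the crossing itself, nor do they establish the same dependence in vivo. An early adhesion count would locate the step, while a phospho-ERK measurement and endothelial MEK1/2 knockdown would strengthen the molecular assignment.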